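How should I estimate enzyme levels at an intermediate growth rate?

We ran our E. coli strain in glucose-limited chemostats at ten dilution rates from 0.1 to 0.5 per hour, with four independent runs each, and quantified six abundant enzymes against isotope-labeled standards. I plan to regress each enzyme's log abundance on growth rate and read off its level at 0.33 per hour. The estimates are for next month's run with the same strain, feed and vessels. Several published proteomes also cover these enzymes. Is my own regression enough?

Go ahead and fit your own data. A single study's slopes become unreliable, even in sign, when they are taken to describe growth dependence across environments, because they carry that study's conditions and errors. That task calls for fitting several datasets separately and combining their slopes by inverse-variance weighting. You are interpolating within the same strain, feed and vessels, so the response to glucose limitation is exactly what you want, and you have replicated it well. Outside data would mix in other responses. Check the residuals for curvature and report prediction intervals.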